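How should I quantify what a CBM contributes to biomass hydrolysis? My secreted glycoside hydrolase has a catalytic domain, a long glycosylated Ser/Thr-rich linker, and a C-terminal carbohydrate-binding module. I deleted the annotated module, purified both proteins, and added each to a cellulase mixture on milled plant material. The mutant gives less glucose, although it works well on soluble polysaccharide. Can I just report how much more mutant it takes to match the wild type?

A gap like yours can arise from two changes at once: the enzyme loses its CBM, and it acquires a glycosylated tail with a free end. That tail can make it perform worse on biomass than the catalytic domain alone, enlarging the apparent CBM benefit, possibly severalfold. Nonspecific binding is one unproven explanation. Labs disagree about how general the effect is, so find out for your protein as follows.

1. Make both truncations, which is the essential step. Produce the wild type (F), your linker-bearing mutant (L), and the catalytic domain alone (C) in the same host.

2. Find the domain's last helix in a model or homologous structure. End C a few residues later, ahead of the Ser/Thr-rich sequence. Trimming too closely can lower stability.

3. Determine all three melting temperatures and work well below the lowest. Add residues back to C if it cannot withstand the assay.

4. Measure activity per mole on both the isolated polysaccharide and biomass. Your good soluble-substrate result does not exclude a linker penalty, and neither would normal stability. Load by moles rather than activity units.

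5. Keep the cellulases constant and vary each construct at least a hundredfold, including plenty of low doses. Interpolate the dose D that reaches a chosen glucose yield at a fixed time. Do this for several yields and estimate errors, since ratios become very sensitive near a plateau.

6. Calculate D(C)/D(F), the net benefit of the CBM with its linker, and D(L)/D(C), the effect of the leftover linker. The number you proposed is their product.

If D(L)/D(C) is about one, either control tells the same story. If it is clearly greater, report both ratios with the net benefit first. Neither is a pure CBM effect, because tethered and free-ended linkers may act differently. Use the solids loading you care about, as the benefit can diminish in thick slurries.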